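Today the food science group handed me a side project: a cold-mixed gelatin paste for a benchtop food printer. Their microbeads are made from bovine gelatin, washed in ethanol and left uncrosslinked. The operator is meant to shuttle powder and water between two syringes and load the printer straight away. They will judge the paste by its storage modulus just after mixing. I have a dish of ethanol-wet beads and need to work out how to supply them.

Ordinarily I would strip the ethanol under high vacuum and call the job done at constant mass. The trouble is that this can make gelatin beads hydrate sluggishly, with no heating involved. Surfaces must be wet to stick under shear, so the operator could finish mixing with a paste that is still weak.

My starting point will be 24 hours of ventilated air drying, thinly spread, at 25 °C, about 25% relative humidity and atmospheric pressure. I will confirm stable mass and pack the beads directly.

The effect is known for porcine type A gelatin, and I cannot assume bovine beads match it. I will see whether a 20 µL drop vanishes in roughly one second. Then I will measure three pastes mixed at once and three mixed after an hour in water, with identical bead size, air content and stroke count. Stiffer pastes after soaking would mean hydration is limiting and the operator needs that hour. If anyone does use the pump, the hour goes into their instructions automatically.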